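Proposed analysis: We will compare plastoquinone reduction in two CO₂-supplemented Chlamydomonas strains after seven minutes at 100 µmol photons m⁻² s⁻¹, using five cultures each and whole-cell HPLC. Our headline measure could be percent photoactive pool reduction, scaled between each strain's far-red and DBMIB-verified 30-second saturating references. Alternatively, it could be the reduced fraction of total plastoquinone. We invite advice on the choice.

Review: The first option sounds more physiological, but it uses a momentary response to define the capacity for a sustained one. Capacity measured that way omits anything that arrives slowly from a reserve. Showing that the fast portion is saturated says nothing about later arrivals.

DBMIB provides just that kind of confirmation here, while seven minutes leaves time for stored plastoquinone to become involved. The percentages are liable to overstate thylakoid reduction, and a strain that merely draws on its stores faster could appear to have a more congested electron transport chain.

Chlamydomonas can exceed this reference by a wide margin. About half of its plastoquinone is reduced after brief saturation, but about two-thirds can be after five minutes at your intensity, probably because active and stored pools exchange.

Please lead with the second option. Divide each extract, treat one part with 5 mM NaBH₄, and report the untreated-to-treated plastoquinol ratio alongside that strain's two references. Retain the normalized value as a supporting index, stating that it can exceed 100% and is not a literal thylakoid percentage.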